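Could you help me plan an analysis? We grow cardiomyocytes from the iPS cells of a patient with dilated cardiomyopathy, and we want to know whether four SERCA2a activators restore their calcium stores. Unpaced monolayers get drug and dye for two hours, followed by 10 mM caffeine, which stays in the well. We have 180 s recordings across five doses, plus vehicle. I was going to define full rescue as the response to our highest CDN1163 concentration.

That definition could label a good drug a partial rescue. In mouse HL-1 cells, two hours of CDN1163 increases the caffeine peak but also prolongs its decay, by an order of magnitude or more at high doses. Calcium that leaves slowly may push the peak above what loading alone would give. SERCA activation need not cause this, and reduced Na⁺/Ca²⁺ exchange is a suspected, unconfirmed explanation. Whether your human cells behave similarly needs checking, so start there.

First, extract the half-decay for all wells, meaning the time from the maximum until the signal is halfway back to baseline. Where it never gets there, report the time observed as a minimum. Plot this against dose, beginning with CDN1163.

Next, express each baseline-subtracted peak as a percentage of the mean for vehicle-treated patient cells on that plate. Avoid area, which grows with slow clearance.

Count a taller peak as support for better loading when decay stays near vehicle. Provisionally treat a doubled half-decay as confounded, refining that limit from your replicates. Let CDN1163 serve as a responsiveness check, and verify promising drugs by measuring ATPase activity in cardiac microsomes.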